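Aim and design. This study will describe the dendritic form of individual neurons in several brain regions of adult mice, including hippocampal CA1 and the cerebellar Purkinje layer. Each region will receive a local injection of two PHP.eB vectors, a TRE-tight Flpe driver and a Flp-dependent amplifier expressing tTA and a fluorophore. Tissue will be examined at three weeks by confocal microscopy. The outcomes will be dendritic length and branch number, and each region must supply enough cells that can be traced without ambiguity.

The driver:amplifier ratio will be set separately for each region. Ratios of 1:10,000–1:1,000 label up to about one infected CA1 cell in ten, but Purkinje cells are comparably sparse at 1:30. Given this 30- to 300-fold difference in driver, a single shared mixture could leave the cerebellar sample too small.

1. Candidate ratios. CA1 will use the range above. All other regions will be piloted at 1:30, 1:300 and 1:3,000. The provisional choices are 1:30 for Purkinje cells and 1:300 for frontal cortex, if included.

2. Mixtures. Each will contain 3 µl of undiluted amplifier, 1 µl of twofold-diluted constitutive marker in a different colour, and 1 µl of driver diluted 10-, 100- or 1,000-fold. These amounts assume a driver at 1.85 × 10^13 vg/ml and an amplifier at 1.33 × 10^13 vg/ml, and will be adjusted to our titres.

3. Delivery. We will inject 250 nl locally. Retro-orbital delivery is excluded, as it gives almost no labelling with these vectors even at 1:3.

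4. Counting. At three weeks, the labelled fraction will be calculated as labelled target cells divided by marker-positive target cells. The centre of the injection labels more densely, so centre and margin will be sampled alike across mixtures. Cerebellar interneurons, some of which label at 1:30, will be omitted from Purkinje counts.

5. Selection. We will choose the ratio that supplies enough arbors separable from their neighbours.

6. Amplifier use. Before any reduction, the selected mixture will be repeated with tenfold less amplifier and identical driver and marker doses. Sparser or dimmer labelling will mean retaining the concentrated amplifier.

7. Amendments. A change of recombinase, TRE variant, species or capsid (other than titre-matched AAV9 in CA1), or survival outside two to three weeks, will require a fresh driver series.

Each region will enter the main study only once its own ratio has been fixed.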